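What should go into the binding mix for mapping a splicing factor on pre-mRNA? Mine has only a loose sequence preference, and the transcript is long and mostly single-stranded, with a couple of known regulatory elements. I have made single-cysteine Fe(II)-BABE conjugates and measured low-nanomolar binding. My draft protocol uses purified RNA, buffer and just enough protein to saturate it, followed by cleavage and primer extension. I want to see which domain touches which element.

Include about 9% (v/v) splicing-competent nuclear extract, and raise the conjugate to roughly ten times the RNA concentration. People avoid extract because it scavenges radicals, but on naked pre-mRNA a protein like yours can cut from many incidental sites. Extract proteins probably cover enough of these to make the preferred contacts stand out.

Start with 0.1 µM RNA and parallel tubes containing 0.9 and 1.2 µM conjugate, because your saturation curve may not hold amid competitors. Add 1 mM ATP and 20 mM creatine phosphate with the extract. After 30–45 minutes at 30°C, cool for 5–10 minutes. Bring fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, then stop after 10 minutes on ice. Avoid reticulocyte lysate, whose catalase removes the peroxide.

Express normalized band intensities relative to mock-conjugated cysteine-free protein in matching extract, treating twofold or more as strong. These amounts rest on limited evidence, so check them against reactions lacking extract. Finally, confirm that your variants still regulate splicing and that mutating an element abolishes its cuts.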